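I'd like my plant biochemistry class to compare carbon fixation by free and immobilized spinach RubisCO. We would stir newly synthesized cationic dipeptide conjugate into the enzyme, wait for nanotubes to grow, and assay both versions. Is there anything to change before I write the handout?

Change the order. Certain cationic dipeptide conjugates inhibit bacterial RubisCO before they assemble, yet barely affect it as isolated nanotubes. That isn't established for spinach, but plan for the possibility. Grow the tubes alone for 64–72 hours at room temperature, pellet them (418,000 g, one hour, 4 °C), and replace the supernatant with fresh buffer. Free peptide is the likely culprit, though leftover trifluoroacetic acid is possible, and isolation deals with either. Have students add enzyme to those tubes, refrigerate for 16–20 hours, and pellet and resuspend them for the assay.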